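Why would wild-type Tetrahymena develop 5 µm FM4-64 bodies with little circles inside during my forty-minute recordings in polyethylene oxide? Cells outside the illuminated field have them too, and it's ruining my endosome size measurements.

These sound like the apparent multivesicular phagosomes that immobilized Tetrahymena can develop, possibly from stress. They accumulate FM4-64 and become more common with time under the coverslip, especially in polyethylene oxide (PEO). Seeing them outside the illuminated field argues strongly against phototoxicity. I'd consider three causes, in this order:

1. The PEO itself may be responsible, through prolonged exposure or impurities in an aged stock. Make it fresh in the cells' own medium, use the lowest concentration that holds them, and add it immediately before imaging.

2. The mount may be running short of oxygen, drying or compressing the cells. Use fewer cells, a spacer and a humidified chamber or gas-permeable dish. Rounding and a swollen, slowly cycling contractile vacuole are useful warnings.

3. The dye may simply be reaching ordinary food vacuoles, which are about 5 µm across and can contain membranous material. In that case, shorten the chase and wash away stained debris before the cells eat it.

To separate these, label one batch (about 5 µM for 5 minutes), wash, and split it between ordinary medium, a shallow layer of PEO in a humid dish, and your usual slide. Keep all three dark for forty minutes, then mount the first two and image immediately. Bodies in both PEO samples implicate the polymer, bodies only on the old slide implicate the mount, and bodies in all three suggest normal dye trafficking. Feeding a parallel sample fluorescent beads beforehand will identify food vacuoles, though not whether they're normal.

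For endosome sizes, you probably don't need to follow one cell throughout. Keep the labeled culture swimming, mount a fresh aliquot for each time point, and finish within five to ten minutes. Focus through each cell in the dye channel and measure only those with few or none of these bodies, using a fixed rule and logging rejections. If you do need continuous recordings, try a thin 1 to 2% low-melt agarose pad, a perfused microfluidic trap, or 6 to 10% thermogelling poly(ethylene glycol)-polyalanine mixed 1:1 with cells. You'll still need to screen.

The early frames of your existing movies may still be usable. Plot endosome diameter against time since mounting and cut off before it drifts or affected cells become common. Drop affected cells entirely, because their other trafficking may also be disturbed and merely filtering out the large bodies could leave a biased population.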